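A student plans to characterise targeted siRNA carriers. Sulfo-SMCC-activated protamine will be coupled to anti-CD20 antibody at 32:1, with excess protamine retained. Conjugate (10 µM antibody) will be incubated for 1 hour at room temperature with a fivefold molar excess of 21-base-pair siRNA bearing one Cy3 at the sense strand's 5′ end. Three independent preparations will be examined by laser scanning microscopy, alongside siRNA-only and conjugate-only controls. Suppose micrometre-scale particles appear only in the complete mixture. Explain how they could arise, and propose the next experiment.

The charge balance is a useful place to start. With 10 µM antibody, you have nominally 320 µM protamine, much of it presumably unconjugated. At roughly 20 positive charges each, that supplies about 6 mM positive charge, against about 2 mM negative charge from 50 µM siRNA. Both partners are multivalent, so each can bridge several of the other, releasing counterions and building large complexes. Antibody-bound protamine can join this network, plausibly leaving the bulky antibody enriched at its surface.

Could Cy3 be driving assembly? It is hydrophobic and can stack on duplex ends, but there is only one dye per roughly 40 phosphates. To be the cause, it would have to outweigh strong electrostatic interactions that already condense unlabelled nucleic acids with protamine. It might shift particle size modestly, but is unlikely to create the particles, and the siRNA-only control covers aggregation of labelled RNA by itself.

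I would also consider whether the siRNA merely lights up existing antibody aggregates, since the conjugate-only control has no fluorophore. Viewing that control in transmitted light settles this for micrometre-scale objects. If it is clear there too, assembly really depends on siRNA.

The likeliest explanation is therefore electrostatic co-assembly of siRNA, free protamine and antibody-protamine conjugate. Next, test whether the free protamine is required. Remove it by size-exclusion chromatography, then compare the original preparation, purified conjugate, purified conjugate with protamine titrated back, and protamine without antibody, keeping siRNA concentration, salt and incubation constant. I expect far fewer large particles after purification and their return with add-back. Stain with fluorescent anti-IgG to establish whether antibody is incorporated, because protamine and siRNA may form particles on their own. Loss and rescue, together with antibody staining on the Cy3 particles, would support a three-component carrier.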